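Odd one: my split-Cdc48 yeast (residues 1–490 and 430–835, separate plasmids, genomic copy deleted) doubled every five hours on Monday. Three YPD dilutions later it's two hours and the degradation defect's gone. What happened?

Most likely the two plasmids recombined and rebuilt full-length CDC48. The fragments share residues 430–490, about 180 bp of identical DNA, which is plenty for yeast. YPD selects only for working Cdc48, so a recombinant no longer needs both plasmids. A cell doubling every two hours gains roughly 150-fold a day on its five-hour neighbours, so a rare recombinant soon takes over.

Blot Monday's cells and today's beside wild type, looking for intact Cdc48 at around 100 to 120 kDa. Also run a PCR with primers on either side of the overlap, including a mix of the original plasmids as a control, since overlapping templates can join during PCR.

If the gene is intact, check that it isn't a leftover shuffle plasmid or a wild-type contaminant by testing the markers and deletion locus. If there's no full-length gene, suspect increased plasmid copy number or a suppressor. Stronger fragment bands suggest the former, and moving the recovered plasmids into a fresh strain tests the latter.

To prevent it, use synthetic medium selecting for both plasmids for every plate and culture, including the last overnight. This probably works by removing recombinants that have lost a marker. Some could keep both, so blot each experiment for intact Cdc48. Freeze several fresh, slow clones immediately, start each experiment from those stocks, and treat a sudden drop in doubling time as a reason to discard the culture. If it recurs, recode the overlap in one construct with synonymous codons, or use abutting fragments if they are stable and support growth, and give them different promoters and terminators.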